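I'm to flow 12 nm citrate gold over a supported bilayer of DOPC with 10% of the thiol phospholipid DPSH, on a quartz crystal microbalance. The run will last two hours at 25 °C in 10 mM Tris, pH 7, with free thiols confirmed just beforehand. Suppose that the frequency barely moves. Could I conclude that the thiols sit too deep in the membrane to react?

Oxidation is the obvious worry, but the thiol assay covers that. What bothers me is that I'd be judging a reaction without knowing whether its partners ever met. Surfaces of like charge repel, and with little salt to screen them, they can stay too far apart to bond.

Citrate makes my gold negative, and DPSH's phosphate does the same to the membrane. Vesicles of this composition leave the gold free, and I suspect that a flat bilayer would too. I could end up calling perfectly accessible thiols buried.

So a flat trace wouldn't settle it. Thiols alone don't reliably capture citrate gold, and I should make the membrane positive first. I'll prepare DOPC, cationic DOTAP and DPSH at 65:25:10 by mass, confirm a positive zeta potential on the vesicles, and form a second bilayer from them. If charge is the obstacle, that one should gain mass. Because DOTAP can hold gold by itself, I'll also run and rinse a thiol-free DOTAP bilayer before crediting any uptake to sulfur.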